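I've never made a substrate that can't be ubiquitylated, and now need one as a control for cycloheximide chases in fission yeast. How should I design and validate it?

I'd synthesise the gene with every lysine changed to arginine, then check that the protein still folds. Wholesale substitution can destabilise it and send it down other degradation routes. If it has many lysines and the acceptor sites are known, try mutating just those in parallel.

Use HA with a lysine-free linker, since FLAG, Myc, V5 and GFP all contain lysines. Integrate the mutant and wild type at leu1 under the same promoter, ideally the native one.

Then validate it in this order:

- Compare abundance, solubility and activity or localisation with wild type. A weak band despite normal RNA suggests misfolding.
- Express His-tagged ubiquitin in mts3-1 cells, shift to 36°C for two to four hours, and do a nickel pulldown in 6 M guanidine. The HA ladder should appear only with wild type. Include a sample without tagged ubiquitin.
- Chase with 100 µg/ml cycloheximide, sampling into TCA at 0, 15, 30, 60 and 120 minutes. Load equal culture volumes and run three independent cultures.

If a ladder persists, suspect the N-terminus or serine, threonine and cysteine residues. Mild alkali removes the side-chain linkages but spares N-terminal ones. If the mutant misfolds, restore the buried lysines, or use the wild-type protein in an E3 or proteasome mutant as your stabilised control.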